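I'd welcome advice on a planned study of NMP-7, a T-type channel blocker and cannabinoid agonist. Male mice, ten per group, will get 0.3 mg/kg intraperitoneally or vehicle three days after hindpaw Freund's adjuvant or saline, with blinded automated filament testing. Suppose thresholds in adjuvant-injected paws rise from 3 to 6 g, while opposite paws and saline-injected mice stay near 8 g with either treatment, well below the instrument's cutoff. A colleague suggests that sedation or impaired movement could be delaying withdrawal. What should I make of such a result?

Your colleague's concern is reasonable for this drug, since central cannabinoid activity and T-type channel block can both reduce arousal or movement. With a steadily rising filament force, a slower withdrawal would register as a higher threshold.

To explain your result, however, that slowing would have to add about 3 g, doubling the inflamed paw's threshold. A general impairment of that size should also raise thresholds in the opposite paws and in drug-treated saline mice. Both stay near 8 g, and because that is well below the cutoff, the instrument had room to show an increase. The opposite paw is especially persuasive because it belongs to the same animal under the same drug exposure. Mild sedation could go undetected, but it is unlikely to produce such a large change in one paw alone.

I would read this as a real, partial reversal of inflammatory mechanical hypersensitivity, recovering about 60% of the 5 g deficit while leaving normal sensitivity intact in male mice at this dose. A rotarod or open-field test would support a broader claim about side effects, but this interpretation doesn't depend on one. The result would not tell you whether T-type channels, cannabinoid receptors or both mediate the effect.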